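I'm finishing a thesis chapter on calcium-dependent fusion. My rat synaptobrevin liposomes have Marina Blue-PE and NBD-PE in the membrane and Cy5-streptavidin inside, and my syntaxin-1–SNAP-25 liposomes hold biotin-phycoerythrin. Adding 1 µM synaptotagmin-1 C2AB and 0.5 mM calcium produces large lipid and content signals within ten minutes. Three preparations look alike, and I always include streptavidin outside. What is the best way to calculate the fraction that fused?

First find out whether those large signals survive reversing the labels. With C2AB, your arrangement can give much stronger signals than the opposite one, despite good replicates and leakage protection. Basic SNARE residues might extract anionic dyes, or a few synaptobrevin liposomes might fuse repeatedly and skew the content probe ratio. Neither explanation is established.

1. Call the synaptobrevin liposomes V and their partners T. Prepare V1 and T2 with trapped Cy5-streptavidin and 1.5 mol% of each lipid dye. Load T1 and V2 with biotin-phycoerythrin.
2. Keep both sides equal, starting at 1:600 protein:lipid and 0.25 mM lipid each. Load both content probes at 4 µM, since extra Cy5-streptavidin may widen the gap.
3. Compare corresponding batches for size, protein incorporation, lipid concentration and probe spectra, with and without detergent. Remake any that do not match.
4. Record V1 + T1 and V2 + T2 side by side for each condition, repeating with independent preparations. Keep 5 µM unlabeled streptavidin outside, but leave it out when calibrating the content signal with detergent.
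5. If available, use Munc18-1, Munc13-1, NSF and αSNAP together as an efficient reference, which should be nearly symmetric.
6. Measure E = 1 − F/F₀ over several dye densities in both V and T membranes. F and F₀ are donor intensities before and after detergent, corrected for dilution. From density x, one round between equal-sized liposomes yields [E(x) − E(x/2)]/E(x) after baseline subtraction and normalization, or only about 15–20% here.
7. Cross-titrate the content probes. Added Cy5-streptavidin should level off near 1:1, whereas phycoerythrin can keep adding signal at fourfold excess.

Show both orientations in the chapter. If they match in both readouts, use the calibrations to estimate fusion. If the gap exceeds preparation variability, report the gap and give no fraction fused. The weaker signal is not necessarily the true one, and there is no valid general correction, including averaging.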